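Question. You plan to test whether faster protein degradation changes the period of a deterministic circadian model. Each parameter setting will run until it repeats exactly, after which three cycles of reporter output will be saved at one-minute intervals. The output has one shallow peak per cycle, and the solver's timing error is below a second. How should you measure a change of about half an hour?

Model answer. Numerical error is the obvious concern, but a second is negligible beside half an hour.

A short, faint oscillation also raises the question of whether the answer will depend on how it is measured. In weakly rhythmic cells, cosine fits, peaks, troughs and crossings can disagree even about the sign of a treatment effect. The likely reason is that successive cycles differ in shape, so that each landmark drifts by its own amount.

Here successive cycles cannot differ, because saving begins only once the output repeats exactly. Every landmark therefore recurs after precisely one period, however shallow the wave. Faster degradation may alter the shape, but it will alter every saved cycle alike.

One estimator is enough. For each setting, take the time from the first peak to the third and divide by two. Subtract the control value, and report the difference and its direction, good to about a minute.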